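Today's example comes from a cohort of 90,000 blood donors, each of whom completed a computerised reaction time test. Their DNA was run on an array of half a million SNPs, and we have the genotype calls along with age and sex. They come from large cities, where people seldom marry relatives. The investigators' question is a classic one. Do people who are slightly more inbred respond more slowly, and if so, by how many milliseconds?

Arrays read common variants, yet inbreeding depression apparently comes mainly from rare ones. Those become homozygous inside long stretches inherited from a shared ancestor. So total each donor's homozygous runs beyond 1,500 kilobases and divide by three million. That's F_ROH, your predictor, alongside age, sex and ten principal components.

The frequency-based alternative, F_UNI, counts chance homozygosity too, and noisy predictors flatten slopes. Here the factor is roughly var(F_ROH)/var(F_UNI), which is smallest in outbred people like these. Results vary among labs, so model the two jointly yourselves and see which survives.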